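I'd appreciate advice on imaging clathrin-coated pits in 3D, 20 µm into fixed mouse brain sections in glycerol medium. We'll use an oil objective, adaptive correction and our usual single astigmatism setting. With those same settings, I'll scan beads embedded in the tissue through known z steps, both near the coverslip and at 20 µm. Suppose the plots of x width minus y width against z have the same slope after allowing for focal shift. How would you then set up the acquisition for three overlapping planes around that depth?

Those matching slopes would come from beads inside your own tissue, at your working depth, with focal shift accounted for. That is the comparison that tells you whether your setting retains its axial sensitivity.

The concern with oil objectives tens of micrometres into glycerol-mounted brain is that fixed astigmatism loses z encoding, even after correction. It shows up as a clearly flatter slope at depth, and it prevents planes from stitching. In that case you would increase the amplitude with depth, using simulations to keep the calibration curve constant.

With the readings you describe, there is no lost slope to restore. Axial error is roughly the uncertainty in width difference divided by that slope, and yours would be as steep at 20 µm as at the coverslip.

Run the adaptive correction just as you do for the beads, and apply your usual astigmatism. Record the three planes, convert widths to z with your bead calibration, account for focal shift in the plane positions, and merge the overlaps. Keep your fixed setting for this experiment.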